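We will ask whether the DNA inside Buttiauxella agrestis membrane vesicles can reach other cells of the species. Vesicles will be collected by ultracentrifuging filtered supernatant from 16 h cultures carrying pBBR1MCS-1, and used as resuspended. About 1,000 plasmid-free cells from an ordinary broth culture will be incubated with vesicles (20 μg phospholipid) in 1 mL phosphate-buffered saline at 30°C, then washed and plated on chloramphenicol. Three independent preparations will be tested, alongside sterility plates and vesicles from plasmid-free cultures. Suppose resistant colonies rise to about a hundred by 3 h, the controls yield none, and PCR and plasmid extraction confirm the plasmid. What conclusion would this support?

I'll start with what the ultracentrifuge collects besides vesicles. A 16 h culture contains some lysed cells, and without DNase treatment, plasmid could come through free or attached to vesicle surfaces. Could that transform the recipients directly? About a hundred colonies from a thousand cells is roughly 10%, and there should be little growth in buffer to inflate it. Even deliberately competent enteric bacteria given abundant plasmid seldom reach that fraction. These are ordinary broth-grown cells in phosphate-buffered saline at 30°C, with no calcium treatment, heat shock or electric pulse. I would expect naked DNA uptake to fall short by orders of magnitude. Surface-bound plasmid is harder to exclude formally, but it still has to cross the envelope, so any efficient entry would itself implicate the vesicles.

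Next I consider the filter, which could let through a few resistant donor cells. Those would contain authentic plasmid, but they would also grow on the sterility plates, and enough to explain a hundred colonies would hardly be missed in three preparations.

Finally, the vesicles might carry chloramphenicol acetyltransferase and temporarily protect sensitive cells. Washing removes most of that material, and borrowed enzyme cannot explain colonies from which the plasmid can be extracted. The plasmid-free vesicle control also argues against spontaneous resistance.

I would conclude that the result supports vesicle-mediated transfer of pBBR1MCS-1 to other B. agrestis cells, where it is maintained and expressed, at roughly one transformant per ten input cells by 3 h under these conditions. Enclosed DNA is the likeliest source. Showing that transfer survives DNase treatment would establish that location directly, but I would expect it to confirm the reading.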